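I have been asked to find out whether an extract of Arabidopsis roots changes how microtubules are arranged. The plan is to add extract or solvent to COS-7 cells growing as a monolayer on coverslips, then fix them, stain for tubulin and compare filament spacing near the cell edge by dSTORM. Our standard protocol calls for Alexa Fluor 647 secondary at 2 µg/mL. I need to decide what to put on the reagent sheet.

I remember that excess fluorescent secondary raises background and worsens localization in whole-mount Arabidopsis roots, and that bench experience says animal-cell doses can leave no clear filaments there. Labs differ on this, so for intact roots I would check 0.04 µg/mL against our usual amount.

Here, though, the roots only supply the extract. What goes under the objective is a monolayer of animal cells, exactly the specimen for which 1-10 µg/mL is routine. I will write down 2 µg/mL and stain both groups by our standard protocol.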